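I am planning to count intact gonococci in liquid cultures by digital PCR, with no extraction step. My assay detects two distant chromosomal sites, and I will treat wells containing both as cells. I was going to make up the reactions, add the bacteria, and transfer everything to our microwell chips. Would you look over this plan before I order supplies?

Change the order so that cells go onto the chip first, reagents second and oil third. Master mix can lyse gonococci, and DNA freed in the tube disperses, lowering your cell count and raising the background. Even a hurried transfer allows some exposure. Once a cell is confined, lysis leaves both sites in one well.

Use a chip that accepts two additions without washout, such as a suction-loaded dead-end array. Partly fill it with culture diluted in Graver-Wade medium to about 0.1 cells per well. Add cell-free mix concentrated enough to finish near 1x, seal immediately, and begin cycling with 10 minutes at 95°C.

Calculate cells per well as ln[q0/(qA × qB)], using the fractions negative for both sites (q0) and for each (qA, qB). Multiply by well number and dilution, and divide by the suspension volume those wells hold.

Check against plated dilutions, and confirm that culture supernatant gives few double positives. How much this improves on very rapid premixing remains uncertain, so run your original version beside it.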